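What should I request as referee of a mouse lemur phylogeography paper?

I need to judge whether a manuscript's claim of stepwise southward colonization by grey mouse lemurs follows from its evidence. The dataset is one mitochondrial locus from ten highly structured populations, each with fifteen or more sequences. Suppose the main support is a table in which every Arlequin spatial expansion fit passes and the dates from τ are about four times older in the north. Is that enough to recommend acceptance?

**Best answer**

The usual approach is to accept each passing fit and read τ as that population's expansion date. Its flaw is that the model allows only one peak besides the one at zero. In strongly structured grey mouse lemurs with two nonzero mismatch peaks, it passes while reproducing just one. Because τ follows whichever dominates a site, dates come out severalfold apart. The table alone cannot tell you whether that is happening.

Your essential request is for figures showing observed and fitted distributions together, for every polymorphic population and the pooled region. Look for a nonzero peak that the pooled curve misses and that also occurs within populations. Single sites are ragged and may show only one, whereas pooling clarifies both but introduces between-site differences. If all recurring peaks are captured, using τ is conventional.

If one is missed, ask for three further things.

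First, the authors should report both peaks and identify which τ follows at each site. They should neither average the values nor order them into a colonization sequence. Sites might share two expansions and have kept different peaks by chance. Secondary contact is a competing explanation, under which the older peak reflects divergence between old lineages.

Second, they should simulate successive expansions before interpreting τ. A workable option is SPLATCHE, altered to fill one grid and then start an empty one from 50 founders. Suitable settings are 50 × 50 demes, carrying capacity 50, migration 0.1 and growth 0.2, with times drawn from the observed peaks and samples from single demes. They should compare their data visually with the mean and 95% envelope of 1,000 replicates, and examine individual runs, which sometimes lose a peak. With times chosen this way, a match shows only that two expansions could yield the pattern.

Third, they should date each observed peak provisionally as years = mode × g/(2μL), using peak position, generation time in years, mutation rate per nucleotide per generation, and sequence length. Ranges should cover sites and plausible rates.

Recommend revision, and require the overlays before you assess the southward route.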